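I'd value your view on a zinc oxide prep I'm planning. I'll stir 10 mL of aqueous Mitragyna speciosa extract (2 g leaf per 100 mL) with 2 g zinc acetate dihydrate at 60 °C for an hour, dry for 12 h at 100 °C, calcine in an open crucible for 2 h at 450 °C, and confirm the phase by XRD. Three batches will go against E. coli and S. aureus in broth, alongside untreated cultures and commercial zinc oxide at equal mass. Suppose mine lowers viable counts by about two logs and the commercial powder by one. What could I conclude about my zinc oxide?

I start with what XRD relies on, which is crystallinity. It can confirm zinc oxide while missing an amorphous leaf coating, so could plant compounds supply the extra killing? Your extract represents 0.2 g of leaf, perhaps 30 to 60 mg of dissolved solids as a rough estimate, against about 0.74 g of zinc oxide. Two hours in open air at 450 °C should destroy the alkaloids and polyphenols and burn off most of that material. A little ash or carbon may remain, but it would need to be remarkably potent to add a log of killing. I would take a coating seriously in a powder that had only been dried, but it is unlikely here.

I also wonder about dosing by mass. Broth tests were developed for soluble drugs, for which mass sets exposure. Zinc oxide is a suspension, whose action depends on surface area, aggregation and zinc release. Differences in these could readily give a log, but they are real properties of the two powders, so they would explain your result without undermining it. Viable counts also avoid the turbidity that particles add to optical readings.

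Assuming XRD shows clean zinc oxide, I'd conclude that yours is more antibacterial per unit mass than this commercial powder against both strains under these conditions, leaving about tenfold fewer viable cells. The likeliest reason is a difference in particle size, surface or dissolution. To claim that the extract produced that advantage, I'd also make a batch with water in its place.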